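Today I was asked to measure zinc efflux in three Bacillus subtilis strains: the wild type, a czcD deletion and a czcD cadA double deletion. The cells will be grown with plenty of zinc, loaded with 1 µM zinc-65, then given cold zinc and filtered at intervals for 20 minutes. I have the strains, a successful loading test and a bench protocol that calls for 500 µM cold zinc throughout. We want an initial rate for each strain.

My instinct is that more cold zinc should flush the label out faster, but the cells will absorb that zinc too. If it arrives faster than a mutant can export it, it may inhibit the cells or dilute the tracer waiting for the exporters. I could get a low rate that mostly reflects my choice of dose.

So tolerance comes first. I will find the concentration that halves growth, the IC50, for all three strains in this medium. I cannot borrow the wild-type value, since exporter deletions can cut it more than a hundredfold. My starting chase will be about a tenth of each IC50, with doses on either side. If that leaves little excess over the tracer, I will need less tracer.

Next I need to know how much tracer uptake continues. The fraction is (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. A chase near Km leaves about half, so I would be measuring net efflux. I will add a parallel 100 µM EDTA chase, which limits uptake without supplying metal, though it may not speed loss in starved cells.

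The other essential is total zinc, which the counter cannot give me. I will send parallel cells for ICP-MS before and after every chase. Loading those with zinc-67 will give me retained label as well.

For rates, I will fit C(t) = C0 × exp(−kt) and take k × C0. A fitted C0 above my measured load would inflate that, so I will also compare k and the fraction retained against unchased cells.

If label loss slows while total zinc soars, I will call that dose overload and step down. I will not claim that total export fell, because tracer flux is total flux times the labeled fraction of the exportable pool.

The evidence for this slowdown is slim, and my wild type may never show it. My own dose series will have to settle that.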